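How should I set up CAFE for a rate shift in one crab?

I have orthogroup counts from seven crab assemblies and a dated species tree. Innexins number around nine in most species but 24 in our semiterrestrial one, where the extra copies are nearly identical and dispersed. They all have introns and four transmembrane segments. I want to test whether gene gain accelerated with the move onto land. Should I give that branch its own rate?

Check the counts before fitting a second rate. CAFE treats every extra copy as a host gain, yet large integrated DNA viruses can carry innexins, introns included. One such virus inserted many times would produce your pattern without any duplication of the crab's own genes.

Align the regions around the extra copies. If they stay similar across adjacent genes, build a consensus from BLASTN hits and walk outward to the termini, aiming for three loci at each step. Be prepared for hundreds of kilobases. Use profile searches to find out whether it encodes viral polymerase, capsid and envelope proteins.

Next, map it back and calculate element copies as nonoverlapping matched length divided by consensus length. Expect roughly two element-host junctions per copy. Does the estimate approach your excess of about fifteen? Whatever the answer, establish which innexins actually lie inside it.

Remove confirmed virus-borne copies from the matrix, report them separately, and flag uncertain fragments. Do this for all seven crabs, because relatives can carry very different amounts of the same virus. After checking the rest for allelic copies, compare your rate models.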